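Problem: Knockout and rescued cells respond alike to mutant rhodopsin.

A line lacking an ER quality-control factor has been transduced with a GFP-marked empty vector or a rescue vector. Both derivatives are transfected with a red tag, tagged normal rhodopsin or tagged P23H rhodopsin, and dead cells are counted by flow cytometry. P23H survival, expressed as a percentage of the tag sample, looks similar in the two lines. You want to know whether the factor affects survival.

Possible cause: The tag is killing the knockout. When proteostasis is impaired, overexpression alone can be lethal, so the reference falls together with the test sample. The percentage then conceals the defect and its correction. Normal rhodopsin can fail as a reference in the same way.

Remedy: Measure each control against cells that received no DNA.

1. Set up reagent-only, tag, normal rhodopsin and P23H wells for the exact derivatives in question. Earlier tolerance in the parental knockout is insufficient, as sensitivity can appear after transduction. Where possible, run that parent and wild-type cells too.

2. Read dye exclusion at times that include 48 hours. Score red-positive cells in transfected wells, and use all gates except the red one for reagent-only wells. Reanalyse with uniform gates to check that the interpretation holds.

3. Compare raw reagent-only viabilities, since the reagent may harm one line more.

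4. Make the decisive calculation for all three constructs: divide each viable fraction by the reagent-only viable fraction of the same line.

5. Keep your original percentages only if the tag comes out close to one in every line. In that case, the tag is the better-matched reference. Otherwise, report the values from step 4, showing both controls next to P23H.

6. Locate the loss with P23H/reagent = (P23H/tag) × (tag/reagent). Should the tag halve survival in the knockout alone, identical P23H/tag ratios would conceal a twofold difference overall.

Interpretation: The reagent-based figure is the total cost of taking up and expressing a construct. If rescue removes the toxicity of the controls, the factor probably protects against general expression stress. Blame the mutation only where P23H does worse than normal rhodopsin.

Limits: Support for this explanation is narrow, and GFP burden has not been separated from other consequences of transduction. Step 4 shows whether your cells are affected, and by how much.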